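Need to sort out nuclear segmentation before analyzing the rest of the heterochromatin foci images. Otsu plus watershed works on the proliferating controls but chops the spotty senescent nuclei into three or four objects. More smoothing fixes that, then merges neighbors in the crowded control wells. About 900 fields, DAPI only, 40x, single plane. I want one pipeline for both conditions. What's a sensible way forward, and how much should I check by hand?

I'd switch to StarDist with its pretrained fluorescent nuclei model, in Fiji or Python. It predicts whole nuclear shapes, so it usually copes with both spotty interiors and touching neighbors.

Downsample two- to fourfold so nuclei are roughly 25 to 50 pixels across, which also softens the foci. Start with the default thresholds and 1st to 99.8th percentile normalization, and tune on about ten fields covering both conditions. If large nuclei still split, downsample further. If lobed nuclei are outlined poorly, try Cellpose. Then freeze the settings, resize the labels with nearest-neighbor interpolation, and measure foci on the original images. Exclude border nuclei and debris, but keep any upper size limit generous so you don't discard senescent cells.

For validation, take 20 fresh fields, ten per condition across plates, adding more if needed to reach about 200 nuclei each. Count splits, merges and misses on the overlays. I'd accept under about 5% errors in each condition, provided they aren't concentrated in foci-rich nuclei. After the full run, skim a random 5% of fields, plus any with outlying counts or nuclear areas. That should take two or three hours altogether.

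Exclude out-of-focus fields with one rule before scoring, because in a single plane a blurred nucleus can segment perfectly and still look falsely free of foci.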